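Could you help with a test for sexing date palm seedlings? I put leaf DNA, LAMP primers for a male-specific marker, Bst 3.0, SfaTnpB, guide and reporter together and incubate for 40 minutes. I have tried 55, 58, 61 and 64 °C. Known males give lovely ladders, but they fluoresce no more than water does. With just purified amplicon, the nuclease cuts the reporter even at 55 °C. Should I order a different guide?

Keep your guide and go cooler. Activity alone at 55 °C does not guarantee activity in the full mixture, and you don't need those ladders: a trace of amplicon triggers repeated reporter cutting.

Set up about 1,000 target copies and a water control at every second degree from 54 down to 42 °C, and compare their fluorescence. Also add primers and polymerase to your purified-amplicon reaction, lowering their concentrations if they dim it. Finally, pick the temperature that reliably detects your most dilute male DNA while water and females stay dark. I'd expect 46–48 °C, though experience with this pairing is limited.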